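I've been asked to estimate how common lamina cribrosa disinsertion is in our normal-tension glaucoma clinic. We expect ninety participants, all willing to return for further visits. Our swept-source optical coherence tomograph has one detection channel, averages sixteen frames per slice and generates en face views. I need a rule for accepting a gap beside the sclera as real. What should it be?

I could demand that a gap appear after averaging, in neighbouring slices and en face. But those are three treatments of the same raw material, and reprocessing cannot reveal a fault that was present beforehand. Bacterial taxonomists meet this when resampling and different tree-building methods all support the wrong genus, because each starts from the same faulty sequence alignment.

Our equivalent of the alignment is that lone channel, which registers only light matching the reference beam's polarization. A swept source doesn't change this. Scleral collagen is birefringent, so intact tissue at the laminar border can return a dark, nearly vertical band. It would pass all three tests and inflate my prevalence.

My rule will be that a gap must survive polarization-independent imaging. I'll recall flagged participants for dense volumes on a polarization-diversity instrument with balanced reference powers. From its two signals I'll build |E1 + E2|², to relocate the gap, and |E1|² + |E2|², to test it on the identical slice. Filling in means artifact, while persistence without shadowing supports a defect. Any gaps left untested I'll tally separately as suspected, stating that birefringence artifact wasn't excluded.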